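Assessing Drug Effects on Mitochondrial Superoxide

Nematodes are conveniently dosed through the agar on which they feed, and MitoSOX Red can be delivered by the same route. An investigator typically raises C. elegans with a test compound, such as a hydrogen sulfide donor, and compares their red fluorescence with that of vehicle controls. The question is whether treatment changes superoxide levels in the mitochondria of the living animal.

Do not combine compound and probe until you know they are compatible. Sodium GYY4137 at 100 µM can quench 10 µM MitoSOX on the plate, producing faint worms that seem almost free of superoxide. Unstained and oxidant-only controls miss this because neither brings the two reagents together. The evidence is narrow and the chemistry unsettled, so test your own conditions.

Set up four kinds of seeded plate without worms: vehicle (A), compound (B), dye with vehicle (C), and dye with compound (D). Use the intended mixing order and incubation time, and inspect color and fluorescence. Since unoxidized dye emits little light, also read these mixtures in buffer with xanthine and xanthine oxidase. The fraction of signal retained is (D − B)/(C − A). If it falls short of one by more than replicate variation, co-exposure is unsuitable. Compounds that pass, as AP39 may at 100 nM or less, can accompany the dye from L1.

For GYY4137 and any compound that fails, pilot the following procedure, which has not been validated.

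1. Raise synchronized L1 larvae to young adulthood at 20°C with compound or vehicle, omitting the dye.
2. Make identical staining plates containing no compound and 10 µM MitoSOX, based on the whole plate volume. Never premix donor and dye.
3. Rinse the animals three times in M9.
4. Stain in the dark just long enough to lift controls clearly above autofluorescence, since treatment effects may wear off.
5. Transfer to seeded plates free of both reagents for one hour to clear the gut.
6. Photograph at constant settings and measure the terminal pharyngeal bulb in unprocessed images.

To detect carryover, give some controls a brief donor exposure just before rinsing. They should match vehicle animals, although a match cannot exclude interference by internalized donor. Measure membrane potential too, because depolarized mitochondria accumulate less probe. Suspect probe failure whenever fluorescence approaches background, and corroborate any decrease with an independent readout, such as a genetically encoded mitochondrial redox sensor.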